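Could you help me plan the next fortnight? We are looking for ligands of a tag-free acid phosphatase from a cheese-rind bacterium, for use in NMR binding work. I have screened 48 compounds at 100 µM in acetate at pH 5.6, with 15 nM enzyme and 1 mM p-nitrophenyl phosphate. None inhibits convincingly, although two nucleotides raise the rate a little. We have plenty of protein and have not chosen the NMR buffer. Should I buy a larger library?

Spend the time retesting your existing library across pH. The condition that gives the fastest turnover can hide inhibition, and a compound that stimulates there may inhibit at pH 8.

1. Prepare 50 mM acetate at pH 5.6 and 50 mM Tris at pH 8, each with 100 mM NaCl, 1 mM MgCl₂ and 0.01% Triton X-100.
2. Establish a linear time course in each. Compensate for weak alkaline activity with more enzyme or time.
3. Run all 48 compounds in both, with replicates, at 100 µM and, where soluble, 1 mM.
4. Stop 60 µL samples in 100 µL of 3 M NaOH and read at 405 nm. Subtract enzyme-free blanks and divide by the vehicle rate at the matching pH.
5. Retain compounds that inhibit beyond control scatter in either condition, without averaging the two.

Give both nucleotides a dose series across pH, since stimulation suggests an interaction. Reversal has been little studied, so they may not turn into inhibitors. Confirm any hits in a second buffer, and favour their inhibitory pH for NMR.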